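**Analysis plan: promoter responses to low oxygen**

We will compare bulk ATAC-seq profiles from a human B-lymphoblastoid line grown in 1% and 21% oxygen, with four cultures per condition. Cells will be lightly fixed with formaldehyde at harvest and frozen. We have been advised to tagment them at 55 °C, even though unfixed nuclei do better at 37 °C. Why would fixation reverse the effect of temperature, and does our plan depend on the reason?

**Rationale.** The reason is unsettled. Crosslinks may shield chromatin from heat, or heat may simply redirect Tn5 insertions toward promoters. The plan is the same under either explanation, because the effect itself is established. In lightly fixed human B cells, moving from 37 °C to 55 °C increases transcription start site (TSS) enrichment by about half, whereas the same move decreases it in native nuclei. Staying at 37 °C would therefore give away signal at the features we intend to test.

**Quality assessment.** We will report TSS enrichment, fraction of reads in peaks and mitochondrial fraction for each library. The fraction in peaks is nearly insensitive to temperature in fixed nuclei and will not serve as the sole criterion. We expect more mitochondrial reads, a slight shift of coverage from enhancers to promoters, and enrichment that still falls short of unfixed material.

**Processing.** All eight samples will be tagmented at 55 °C for 30 minutes, followed by crosslink reversal for 15 hours at 65 °C. We will then remove mitochondrial reads and compare promoter counts between oxygen levels.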